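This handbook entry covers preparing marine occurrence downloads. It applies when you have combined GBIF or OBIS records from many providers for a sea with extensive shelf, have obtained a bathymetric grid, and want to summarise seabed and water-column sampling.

1. Exclude records reported deeper than the shelf-break contour but located shoreward of it. This catches gross errors, usually under one percent.
2. Flag records exceeding their pixel's depth by more than their depth accuracy, withholding them only from habitat summaries. Deletion can remove half of all records with depths, mainly shelf records, leaving few benthic ones.
3. Report the two counts separately, because failing the pixel comparison does not prove error.
4. Check both rates on a random subsample, because labs report mixed outcomes and yours may differ.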